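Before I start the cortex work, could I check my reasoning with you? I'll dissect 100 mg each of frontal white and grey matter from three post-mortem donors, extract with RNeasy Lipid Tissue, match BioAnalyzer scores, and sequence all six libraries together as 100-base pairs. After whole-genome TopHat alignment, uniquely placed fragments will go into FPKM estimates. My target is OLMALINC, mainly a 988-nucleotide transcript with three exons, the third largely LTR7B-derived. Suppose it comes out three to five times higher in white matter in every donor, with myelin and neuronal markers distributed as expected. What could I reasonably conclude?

Read counting works best on single-copy sequence, so let's ask whether our third exon behaves that way. LTR7B copies have been diverging for millions of years. At roughly a few percent divergence, 200 sequenced bases usually contain several distinguishing positions, and some mates will land in unique sequence. Because we align to the whole genome and keep unique placements, ambiguous fragments are mostly discarded, lowering both tissues' estimates similarly. To manufacture this difference, misplaced reads would have to supply about 67 to 80% of the white matter signal in every donor. That is unlikely, and we can confirm it from the first two exons and splice junctions in the same data.

FPKM also measures a share of the sequenced RNA, so reading it as an absolute amount assumes similar RNA content. White and grey matter differ in cell composition and yield, which limits claims per cell or per milligram but leaves relative enrichment intact.

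With matched RNA quality and markers supporting the dissection, we can reasonably conclude that OLMALINC is enriched three- to fivefold in frontal white matter RNA relative to grey in these donors. That fits expression in oligodendrocytes, although bulk tissue cannot establish the cell type or a role in myelination.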